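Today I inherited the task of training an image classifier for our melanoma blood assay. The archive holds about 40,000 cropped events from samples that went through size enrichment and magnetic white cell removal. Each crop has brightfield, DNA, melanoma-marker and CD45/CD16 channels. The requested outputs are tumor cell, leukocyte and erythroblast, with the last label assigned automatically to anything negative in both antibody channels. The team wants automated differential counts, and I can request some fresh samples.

That last labeling rule worries me most. After this enrichment, bare nuclei can outnumber erythroblasts by roughly three to one, since they pass the size selection and give antibodies no cell surface to bind. My model could reproduce the labels perfectly while giving most of that class the wrong name.

I need fresh training material in which nuclei are positively identified. I will add concanavalin A, glycophorin A and CD41, choosing the lectin threshold from isolated nuclei and intact cells because surfaces bind it too. Among melanoma-marker-negative events, those with lectin signal and no lineage signal get a new bare nucleus label, checked against brightfield for missing cytoplasm. Leukocytes need CD45/CD16, erythroblasts need glycophorin A, and megakaryocytes need continuous CD41 and matching shape, each without the other stains. Leftovers stay unclassified.

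I hope to label over 90% of background this way, though the evidence is slim and I must check our own patient and healthy samples. The archived double negatives become "unconfirmed mixture, probably mostly bare nuclei" and will not serve as erythroblast examples.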